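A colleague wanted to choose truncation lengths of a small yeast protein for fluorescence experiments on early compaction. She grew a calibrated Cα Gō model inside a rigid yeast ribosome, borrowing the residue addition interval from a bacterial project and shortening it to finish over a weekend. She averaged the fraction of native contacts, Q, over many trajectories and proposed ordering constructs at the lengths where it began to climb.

The order should wait until she has shown that the climb survives slower growth. Her curve might seem conservative, since a hurried chain has less time to fold. However, it also has less time to travel along the tunnel, and accumulating residues can apparently press one another into native contacts. Compaction could then appear too early, even for a protein that really folds after release. Averaging more trajectories would leave that bias intact, and the bacterial setting offers no guarantee because tunnel shape probably shifts the safe rate.

She should rerun with ten times as long between additions, using 30 to 50 independent trajectories per setting, and overlay the mean Q profiles with their uncertainties. If they agree at every length, her interval stands. If the original lies higher, she should keep slowing down until a setting matches its tenfold slower counterpart, then choose constructs from that profile.

Support for the accumulation mechanism is narrow, and the error has no established general size. Repeating both rates without the ribosome would help, because an excess caused by confinement should vanish there.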